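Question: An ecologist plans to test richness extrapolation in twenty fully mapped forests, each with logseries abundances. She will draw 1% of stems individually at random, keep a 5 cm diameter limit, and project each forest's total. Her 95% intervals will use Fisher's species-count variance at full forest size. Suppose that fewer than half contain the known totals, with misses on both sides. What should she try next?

Model answer: Spatial clumping is the natural suspect, but drawing individual stems at random rules it out.

The procedure borrows the variance of a directly observed quantity for one predicted from a small sample. Prediction adds two uncertainties: how many items escaped detection, and how well the sample fixes the model's parameter. Omitting them yields intervals that miss in both directions, even around sound estimates.

Here the borrowed variance tends to α ln 2 and takes no notice of the 99% of stems left out. She could wrongly abandon the logseries, when its real standard error is simply three to five times what she calculated.

She should keep the estimates S and replace their variances. For each forest, take the observed species s, sampled stems n, total stems N and fitted α. Define U = S − s, x = n/(n + α) and X = N/(N + α), giving

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

The first term covers the unseen species, and the second covers parameter uncertainty. She should then repeat the test with S ± 1.96√Var(S), which should capture about nineteen of the twenty totals.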